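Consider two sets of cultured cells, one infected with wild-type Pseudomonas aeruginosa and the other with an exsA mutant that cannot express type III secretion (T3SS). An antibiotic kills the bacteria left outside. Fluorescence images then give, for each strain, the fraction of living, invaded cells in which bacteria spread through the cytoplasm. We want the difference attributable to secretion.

Call the undisturbed fractions W and M, so that the target is D = W − M. The mutant remains in vacuoles, making M approximately zero.

We observe only labeled bacteria, however. Inducing plasmid-borne GFP with arabinose can impair secretion, leaving some proportion k of normal spread. The mutant has essentially no spread to lose, so

D(observed) = kW − M ≈ kD.

Identical treatment therefore fails to cancel, and any k below one understates the difference.

It follows that induction should be removed from wild type. Cytoplasmic bacteria express the T3SS, so label that strain with a T3SS-promoter GFP reporter. The mutant cannot activate this promoter, so give it inducible GFP, adding 1% arabinose 30 to 45 minutes after the antibiotic.

The reporter changes the denominator, because cells containing only T3SS-off bacteria go uncounted. Report the fraction as applying to T3SS-expressing bacteria, or add inside/outside antibody staining of fixed wells.

No general value of k exists, since the evidence involves one background and construct. Gauge the bias locally by comparing wild-type spread under both labels and checking secretion.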